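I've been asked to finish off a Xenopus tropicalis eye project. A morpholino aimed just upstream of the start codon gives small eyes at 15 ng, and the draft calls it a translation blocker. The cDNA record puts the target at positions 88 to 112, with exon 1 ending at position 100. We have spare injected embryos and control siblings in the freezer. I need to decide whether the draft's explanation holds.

Position 100 falls inside the target, leaving 13 bases in exon 1 and 12 in exon 2. I could dismiss both pieces as too short, but about 12 beside a splice site can be enough to cause intron retention. The precedent is slim and doesn't tell me which half would act.

After verifying the boundary in genomic DNA, I'll amplify cDNA from the 15 ng embryos across exons 1 and 2. Retention would add intron 1's length, and if that is large I'll need a primer inside it. Stray DNA or everyday pre-mRNA could fool me, so the band must outlast DNase, need reverse transcriptase and rise above the sibling controls. I'll sequence it for early stops. Since those invite decay, loss of spliced product against a reference is my better measure.

I also want paralogue splicing checked and the eyes reproduced with a non-overlapping oligo. Moving wholly into internal exon 2 risks skipping, even over the start codon, so that oligo gets RT-PCR from exons 1 to 3 for shorter and longer bands.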